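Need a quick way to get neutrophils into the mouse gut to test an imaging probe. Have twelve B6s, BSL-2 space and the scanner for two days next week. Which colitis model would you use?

I would use streptomycin-pretreated Salmonella colitis. It gives heavy, synchronized neutrophil influx into the cecum within a day, provided your animal protocol covers it.

1. Two days before scanning, fast the mice for four hours and gavage 20 mg streptomycin.
2. After 24 hours, gavage eight mice with about 5 × 10^7 CFU of streptomycin-resistant SL1344 and four with PBS.
3. Image 20 to 24 hours after infection. Stagger two cohorts by a day, each with four infected mice and two controls, so you can adjust probe dose between sessions. Finish by 48 hours, since B6 mice develop systemic disease.
4. Image the excised gut before and after flushing, because many neutrophils enter the lumen, then confirm with Ly6G staining. A small, pale, thick-walled cecum tells you immediately that the model worked.

Confirm now that the scanner accepts infected animals. If the probe is fluorescent, start alfalfa-free chow today to reduce gut background.

If the scanner cannot take BSL-2 mice, use 2.5 to 3% DSS in the drinking water for five to seven days. It needs starting this week and gives patchier, more variable inflammation in the distal colon. If time is too short for that, rectal TNBS works in one to three days, although B6 mice respond unevenly.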